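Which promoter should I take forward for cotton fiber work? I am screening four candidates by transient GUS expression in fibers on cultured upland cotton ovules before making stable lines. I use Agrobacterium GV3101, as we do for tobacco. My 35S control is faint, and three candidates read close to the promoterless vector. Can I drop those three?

Retest them in LBA4404 first, because GV3101 can leave working promoters near background in cotton. In cotyledons, expect LBA4404 to beat GV3101 about tenfold and EHA105 about fourfold. It appears to beat GV3101 in fibers too, but evidence is sparse, so compare all three using your 35S construct, measuring both GUS and the wound marker GhWRKY40. Then use one strain throughout. Both LBA4404 and the surfactant Silwet L-77 stimulate wound-responsive genes, so if your candidates respond to stress, EHA105 with 0.01% Tween 20 is the likely compromise.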